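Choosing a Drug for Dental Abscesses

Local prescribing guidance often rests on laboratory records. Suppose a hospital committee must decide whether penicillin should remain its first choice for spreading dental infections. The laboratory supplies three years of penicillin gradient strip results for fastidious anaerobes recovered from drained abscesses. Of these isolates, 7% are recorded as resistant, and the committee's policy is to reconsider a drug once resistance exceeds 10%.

The decision should wait until the susceptible results are confirmed. With these organisms, strips tend to understate the penicillin concentration needed to inhibit growth, and may miss roughly half the resistant isolates. The true rate could therefore exceed the committee's limit. Retest the apparently susceptible isolates by agar dilution, using the same breakpoint, and add the newly detected resistant isolates to those already confirmed. Compare the resulting percentage with 10%. Simply doubling the recorded rate is unsound, because evidence for the size of the shortfall is thin and it may differ among genera.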